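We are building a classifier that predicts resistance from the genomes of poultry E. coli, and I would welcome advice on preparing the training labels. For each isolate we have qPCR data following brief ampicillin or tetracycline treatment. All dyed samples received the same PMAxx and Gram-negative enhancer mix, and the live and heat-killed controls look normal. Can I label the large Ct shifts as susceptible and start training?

Training now could teach your model that ampicillin-resistant genomes are susceptible. Ampicillin and enhancer together can open resistant cells to dye while live and heat-killed controls behave perfectly.

Validate labels drug by drug. Treat known resistant and susceptible strains with antibiotic, stain with and without enhancer, and retain the condition where only susceptible cells shift well beyond live controls. Ampicillin should favour dye alone, while tetracycline should require enhancer. Regenerate labels with both treated references in each run. Because supporting data are scant, audit the labels by broth microdilution before training.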